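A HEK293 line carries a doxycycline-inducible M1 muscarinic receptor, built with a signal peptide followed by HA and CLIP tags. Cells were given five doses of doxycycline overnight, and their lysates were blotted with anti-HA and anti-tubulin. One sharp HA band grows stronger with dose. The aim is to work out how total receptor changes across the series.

Start from how the protein is made. The signal peptide sends the tags into the secretory pathway, where the receptor is N-glycosylated and matures. Each lysate therefore holds a mature amount M and an immature amount I.

An antibody gives the signal S = aM + bI, where a and b are its detection efficiencies. S reliably follows M + I when a and b are equal. For anti-HA on this tag arrangement, a can be near zero even after denaturation. Writing f for the mature fraction then gives

S ≈ b(1 − f)(M + I).

The band is still inducible, but it omits the predominant form, and any change in f distorts the dose curve.

It follows that you should reblot with an anti-SNAP antiserum that recognizes CLIP, which detects both forms. Include parental cells, uninduced cells and cells given about 6 µM tunicamycin throughout induction. Receptor bands are absent from parental cells, and tunicamycin replaces the slow, mature band with a faster one. After background subtraction,

total receptor = (mature + immature) / tubulin.

Evidence for a low a is qualitative and limited to one construct and antibody, so no correction factor exists. Keep anti-HA only if both antibodies give matching patterns on identical lysates.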